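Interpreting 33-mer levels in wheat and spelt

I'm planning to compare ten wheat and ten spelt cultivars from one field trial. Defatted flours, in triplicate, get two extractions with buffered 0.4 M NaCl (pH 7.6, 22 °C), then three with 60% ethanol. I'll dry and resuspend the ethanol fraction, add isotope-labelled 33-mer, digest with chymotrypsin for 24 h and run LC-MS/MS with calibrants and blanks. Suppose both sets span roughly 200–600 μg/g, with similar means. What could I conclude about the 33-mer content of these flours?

Your readout measures 33-mer released from the ethanol fraction, relative to a standard added after extraction. Anything lost in the salt washes therefore goes uncorrected. However, the sequence is part of intact α-gliadins, which are poorly soluble in 0.4 M NaCl near neutral pH. Those washes mainly remove albumins and globulins, and three ethanol extractions should recover most of the gliadin. I would roughly expect wash losses of a few percent, with a further small share remaining bound in glutenin polymers. To conceal a substantial difference, losses would need to be much larger and preferentially affect one group, which is unlikely with such similar proteins.

Could other gluten peptides mimic or hide the signal? An interferent would have to match the retention time, precursor and fragments at considerable abundance to account for hundreds of micrograms per gram. Flour lacking the sequence should give essentially only the standard peak, and that co-eluting standard corrects for ion suppression. Finding the peptide in both sets also makes biological sense, since bread wheat and spelt share the D genome that encodes it.

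You could conclude that all these flours contain substantial 33-mer, roughly 200–600 μg/g as released from their gliadin fractions, and that variation among cultivars outweighs any evident difference between wheat and spelt. In this trial, spelt would show no sign of being lower in 33-mer, although a small mean difference remains possible. That conclusion concerns this peptide, and does not measure total coeliac immunogenicity, to which other gluten peptides also contribute.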